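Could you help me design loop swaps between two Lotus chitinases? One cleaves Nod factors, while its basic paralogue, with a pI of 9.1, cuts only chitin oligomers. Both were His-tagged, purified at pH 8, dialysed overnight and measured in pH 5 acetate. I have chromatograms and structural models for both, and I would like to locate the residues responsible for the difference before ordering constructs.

First establish that the difference exists. Your workflow can hide Nod factor cleavage while leaving oligomer cleavage visible. Extract and elute the paralogue at pH 7.5, mix the eluate straight away with an equal volume of glycerol, and bring it to pH 7.0 using 500 mM sodium acetate, pH 4.0. Assay it fresh in pH 7.0 phosphate, letting strong dilution replace dialysis, and include an empty-vector control. This is demonstrated for just one chitinase, so check pH 5 and 6 too. If products appear, your swaps would be chasing a specificity barrier that is not there.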